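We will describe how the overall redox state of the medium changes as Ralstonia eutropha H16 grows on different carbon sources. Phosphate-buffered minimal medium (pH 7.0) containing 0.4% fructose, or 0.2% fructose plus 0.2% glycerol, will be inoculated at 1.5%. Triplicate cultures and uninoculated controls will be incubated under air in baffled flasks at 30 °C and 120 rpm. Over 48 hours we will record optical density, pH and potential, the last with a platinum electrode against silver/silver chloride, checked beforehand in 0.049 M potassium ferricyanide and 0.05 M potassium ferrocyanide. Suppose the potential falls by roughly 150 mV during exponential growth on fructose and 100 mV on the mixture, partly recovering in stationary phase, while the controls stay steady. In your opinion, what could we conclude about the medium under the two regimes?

This medium lacks a concentrated, rapidly exchanging redox couple, so platinum reports a mixed potential strongly influenced by dissolved oxygen. The ferricyanide check verifies the electrode only in a well-poised solution. At 120 rpm, growing cells can draw oxygen down substantially, and it returns as respiration slows, which would produce this fall and recovery. Sterile controls consume no oxygen and cannot exclude that explanation, while buffered pH drift, at roughly 59 mV per unit, should contribute little.

You can conclude that fructose cultures lower the electrode reading more, plausibly through greater oxygen demand. The 50 mV gap does not establish a different overall redox state. Record dissolved oxygen alongside, and compare re-aerated cell-free filtrates.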